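An agent that cannot reach its target gives the same result as one that does not work.

Spectroscopists use a dissolved radical to strengthen magnetic resonance signals from fungal walls. Soaking intact fungus can achieve nothing, whereas grinding it in the solution works, probably by bringing the radical close to the tightly packed polymers.

Pharmacologists test antibiotics against bacteria on catheter pieces implanted under rodent skin. A drug can fail with intact tubes yet work with split ones, probably because host tissue plugs the intact bore. Both failures occur with a sound reagent.

**Worked case**

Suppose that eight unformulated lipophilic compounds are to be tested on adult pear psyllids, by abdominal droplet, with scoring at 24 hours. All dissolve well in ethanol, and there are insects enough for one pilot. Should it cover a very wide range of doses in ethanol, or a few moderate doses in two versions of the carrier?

These doses are also delivered outside a protective layer, where the amount applied may say little about the amount arriving. The cuticle stands in for the packed wall or plugged tube, and the insecticide for the radical or antibiotic. Poor entry would cause good compounds to be discarded, and a wider dose range would not reveal why.

Compare carriers, since live insects cannot be ground or split. In citrus psyllids, a trace of nonionic surfactant can turn a dissolved but apparently inactive compound into a potent one, probably by improving spreading and uptake. Pear psyllids need their own check. Test matched doses in ethanol with and without 0.01% Tween-80, each with its own control. If Tween helps and its control mortality is below 10%, include it in every dose and control before exploring higher doses or other solvents.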